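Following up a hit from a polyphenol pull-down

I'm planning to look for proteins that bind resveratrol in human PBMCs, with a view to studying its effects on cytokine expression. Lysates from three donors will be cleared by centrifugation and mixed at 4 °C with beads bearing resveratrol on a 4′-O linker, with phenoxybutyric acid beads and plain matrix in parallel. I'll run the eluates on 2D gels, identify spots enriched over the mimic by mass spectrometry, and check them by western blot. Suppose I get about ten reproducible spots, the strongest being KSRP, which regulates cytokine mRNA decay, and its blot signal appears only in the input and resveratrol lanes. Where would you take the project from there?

Let's follow KSRP through the tube. At lysis it loses its compartment but can keep its RNA and protein partners. It then sits in the cold beside densely tethered resveratrol whose 4′ hydroxyl is occupied. Could we be catching it through the linker or a partner? Its absence from both control lanes makes ordinary matrix or linker sticking unlikely. Bridging remains possible for an RNA-binding protein, although being the strongest reproducible spot makes it our best candidate, and we can test directness cheaply.

In a living cell, KSRP would instead meet free resveratrol that is being conjugated and cleared, so we also need to see engagement at the concentrations that change cytokines.

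We should take KSRP forward. First we compete the pull-down with free resveratrol and repeat it after RNase treatment, then measure binding of unmodified resveratrol to purified KSRP and look for engagement in cells by thermal shift or protease protection. If that holds, we stimulate PBMCs with and without resveratrol and measure KSRP association with TNF and IL-8 transcripts, along with their half-lives. The decisive experiment is KSRP depletion and rescue in a monocytic line, where resveratrol's effect on mRNA decay should disappear and then return.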